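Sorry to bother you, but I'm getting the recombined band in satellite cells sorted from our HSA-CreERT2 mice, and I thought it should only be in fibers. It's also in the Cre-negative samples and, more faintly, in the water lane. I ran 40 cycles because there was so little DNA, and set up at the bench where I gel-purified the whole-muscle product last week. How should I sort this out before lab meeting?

This is almost certainly carryover from the product you gel-purified. Water has no template and Cre-negative mice should have no recombined allele, and 40 cycles will pick up just a few stray molecules. The run therefore tells you nothing yet about your satellite cells, and a clean repeat takes about a day.

1. Move to a bench that has never handled this product, with borrowed pre-PCR pipettes, filter tips and a clean coat. Wipe surfaces with fresh 10% bleach, leave it ten minutes and rinse. Ethanol won't destroy DNA.
2. Open fresh water, polymerase mix and primers. Reorder the primers today if the stocks were opened at the old bench.
3. Run three or four water controls for 40 cycles before spending any sample. If any are positive, change the remaining shared reagents and plastics.
4. Once they are blank, test Cre-positive and Cre-negative satellite cell DNA, aiming for 32 to 35 cycles. Amplify the unrecombined floxed allele too, to show that there is enough template. Add a positive control last, using whole-muscle genomic DNA diluted to similar input.
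5. If water is clean but Cre-negatives still show the band, the DNA preps are probably contaminated. Extract from spare cells or sort again with fresh reagents.

If the band survives only in Cre-positive cells, the likeliest reason is myonuclei or fiber debris coming through the sort. Tighten the gates, check that a sample is overwhelmingly Pax7-positive, and retest after a few days in growth medium without tamoxifen, washing away debris. Real recombination is mainly a concern if tamoxifen was present during injury or growth, when differentiating cells can turn on HSA. Even then it isn't a given, so check against cells from adults dosed only at rest.

If time runs out, show the gel at lab meeting and say that the controls caught contamination and a clean repeat is under way. It's a very common problem, and you ran the right controls to spot it.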